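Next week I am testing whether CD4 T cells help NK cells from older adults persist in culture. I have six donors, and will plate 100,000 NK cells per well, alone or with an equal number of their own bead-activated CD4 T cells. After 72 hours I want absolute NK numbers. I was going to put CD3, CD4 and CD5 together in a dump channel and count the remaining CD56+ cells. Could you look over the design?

Replace the dump channel with a label that you apply before plating. Contact with activated T cells can leave up to roughly two in five NK cells staining for CD3, often with dim CD4, and CD5 may behave similarly. Dumping these cells could hide a real survival benefit.

Load every NK sample with CFSE, including those cultured alone, and include wells containing just T cells. At 72 hours, pipette with EDTA to release conjugates, then stain for viability, CD56, CD16, NKp46, CD3 and CD4 in separate channels.

Among tightly gated live singlets, take the CFSE-positive cells, allowing for division, and confirm that they carry NK markers. Finish by excluding events with CD3 or CD4 as bright as that well's T cells, while keeping the dim ones. Use this gate with counting beads throughout, and give each donor's loss under strict gating as 1 − (strict count/inclusive count).

Evidence for the transfer is still sparse, particularly for CD4, so sort some dim cells and confirm under a microscope that they are single.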